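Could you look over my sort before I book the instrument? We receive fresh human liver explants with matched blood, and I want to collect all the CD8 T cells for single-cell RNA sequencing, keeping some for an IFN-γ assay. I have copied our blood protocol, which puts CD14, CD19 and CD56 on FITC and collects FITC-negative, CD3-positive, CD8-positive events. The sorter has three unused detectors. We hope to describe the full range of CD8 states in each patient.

Move CD14 to a spare detector with little spillover spread. Some liver CD8 T cells carry CD14, apparently picked up from myeloid cells, and they tend to be resident cells that make cytokines strongly. Your gate could send about a tenth of the CD8 cells to waste, approaching half in some patients, and no sequencing analysis can restore them.

Leave CD19 on FITC, adding CD66b if you wish. Take CD56 out, since CD56-positive T cells belong in your total. Do not exclude on HLA-DR, CD36, TLR2 or TLR4 instead, because the cells you are rescuing carry those too.

Stain fresh cells after Fc blocking, preferably with an Fc-silenced recombinant CD14 antibody. Gate lymphocyte scatter, strict singlets, live cells, CD45-positive, FITC-negative, CD3-positive and CD8-positive events, and use another detector to exclude CD4. Scatter and CD3 will remove the monocytes. Only then display CD14, setting the boundary with a fluorescence-minus-one control. Collect both subsets and record their original proportions.

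Check for T cell–monocyte doublets by confirming that both subsets match in size, CD45 and T-cell receptor staining, ideally with imaging cytometry. Matched blood should contain very few positive cells. Missing CD14 transcripts will not imply a failed sort, because acquired protein needs no RNA.

For each patient, record the CD14-positive fraction, f. If p and q are the IFN-γ-positive proportions in the positive and negative subsets, the total response is fp + (1 − f)q. Your original sort would understate it by f(p − q). Report the total and both subsets, with unstimulated values, since subtraction hides constitutive production.

Laboratories differ on how common these cells are, and some transfer during processing remains possible. Measure f in your first explants before any culture, noting donor age, dissociation method and any freezing.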